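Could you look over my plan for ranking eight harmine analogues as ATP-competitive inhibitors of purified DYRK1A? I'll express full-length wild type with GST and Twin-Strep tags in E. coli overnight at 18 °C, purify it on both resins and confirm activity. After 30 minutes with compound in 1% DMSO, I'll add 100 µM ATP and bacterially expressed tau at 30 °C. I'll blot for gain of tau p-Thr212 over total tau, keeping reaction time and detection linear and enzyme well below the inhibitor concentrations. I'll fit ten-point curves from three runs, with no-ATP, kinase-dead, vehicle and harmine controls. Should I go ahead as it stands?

With a bacterially expressed kinase, I would first ask whether it arrives properly activated. DYRK1A phosphorylates its own activation-loop tyrosine as it folds, so it needs no upstream mammalian kinase. The full-length protein does tend to get clipped in E. coli, but sequential purification helps, particularly with tags at opposite ends. Any remaining active fragments carry the same ATP pocket, and all eight compounds will meet the same preparation, so they are unlikely to alter the order.

The substrate could be a problem if the site needed priming or was already occupied. DYRK1A phosphorylates Thr212 directly, however, and bacterial tau starts essentially unphosphorylated. Your no-ATP and kinase-dead reactions will reveal antibody background or contaminating activity. Although DYRK1A also modifies other tau residues, keeping the reaction linear makes Thr212 a fair measure of its rate.

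Next comes competition from ATP. With a Km in the tens of micromolar, 100 µM should raise IC50 values a few times above Ki. That factor is shared by ATP-competitive compounds, so the ranking survives. Harmine should land around tens to a few hundred nanomolar, leaving room to measure both stronger and weaker analogues. Micromolar tau at low conversion will consume very little of the ATP, and you have already kept enzyme low enough to avoid simply titrating it. Thirty minutes should be ample for small reversible ligands of this kind to equilibrate.

Finally, harmine analogues fluoresce and can disturb optical kinase assays, but electrophoresis separates them from tau before you detect anything. Blotting is less precise than a plate assay, yet ten-point curves from three runs should distinguish potencies about two to three times apart. Compounds closer than that will have overlapping intervals, which is itself a reasonable answer in a series of eight.

Yes, go ahead as it stands. I am confident that this design will give you a sound ranking of the analogues against purified DYRK1A, and I see nothing that needs adding.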